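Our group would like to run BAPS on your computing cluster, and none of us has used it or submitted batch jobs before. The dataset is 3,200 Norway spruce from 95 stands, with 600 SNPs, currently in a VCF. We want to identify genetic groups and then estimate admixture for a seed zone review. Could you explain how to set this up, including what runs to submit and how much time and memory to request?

Start with one small interactive test, then submit the full runs as batch jobs. BAPS needs its matching MATLAB Runtime and is normally menu driven, so have cluster support confirm that the installed build runs unattended. Otherwise, use a remote desktop session on a compute node.

Filter the VCF in PLINK, removing trees and SNPs with over 10% missing calls and pruning tightly linked SNPs. Convert to GENEPOP with PGDSpider, supplying each tree's stand.

Cluster the stands as groups with upper K bounds of 10, 20 and 30, ten times each, and record the best log marginal likelihood. Then cluster individuals on the same data, with replicates, raising the bound (say 30, 100, 300, 500, 800) until the score matches or beats the stand score and stops improving. The bound also sets how finely the search starts, so with this many trees, low values can miss small, weakly differentiated groups even when runs agree. Take the highest scoring result overall into admixture, using minimum cluster size 5, 100 iterations, 200 reference individuals and 20 reference iterations.

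As starting guesses, request one core and 8 GB per job, with 4 hours for stands and 24 for individuals or admixture. Bounds in the hundreds may need more time and memory. A job is just a script listing resources and commands. Under Slurm, submit it with sbatch, watch it with squeue, and check actual usage with seff before sending the rest. Give each job its own output folder.

Spruce structure is usually weak and gradual, so check clusters against a PCA and provenance trials before drawing zones. Flag planted stands, which may have imported origins.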